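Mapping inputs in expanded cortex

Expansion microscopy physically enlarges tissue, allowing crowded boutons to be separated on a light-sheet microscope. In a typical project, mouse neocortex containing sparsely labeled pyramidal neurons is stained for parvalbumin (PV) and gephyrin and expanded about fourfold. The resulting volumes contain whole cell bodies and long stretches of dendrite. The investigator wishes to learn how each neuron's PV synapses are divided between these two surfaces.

Enlargement cannot rescue a definition that omits synapses. Gephyrin escapes detection at approximately one dendritic PV synapse in ten, but at one somatic synapse in three to five, so requiring it tilts the distribution toward dendrites.

Identify synapses instead as PV terminals containing VGAT and facing GABA-A α1 on the labeled neuron. These proportions are provisional, and receptor labeling also needs checking. In each compartment, take synapses identified independently of the postsynaptic stain and measure the fraction recovered. Remove chance matches from that compartment's tally, then divide by this fraction.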